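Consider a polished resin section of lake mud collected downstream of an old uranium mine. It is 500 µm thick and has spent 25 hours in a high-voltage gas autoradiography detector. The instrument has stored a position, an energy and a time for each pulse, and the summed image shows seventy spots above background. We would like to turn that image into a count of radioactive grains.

A pulse records charge in the gas, whatever produced it. Decays produce pulses, but so can dust and, in sections over about 100 µm, surface air pockets, probably by charging and discharging. Spectra do not reliably separate these, and pockets move with the section, so counting spots can overcount grains.

The sources do differ in time. Uranium's activity is constant over a day, whereas pocket signals tend to grow for roughly 4–10 hours and then settle, and dust and electronic signals tend to wane.

Cut the run into 25 hourly bins. For a grain, each bin's count n is Poisson distributed, with variance equal to its mean, estimated by the bin average m. Each (n − m)²/m is therefore about one on average, and χ² = Σ(n − m)²/m approximately follows a chi-square distribution with 24 degrees of freedom. A value above about 36 flags unsteadiness at the 5% level, and the plotted shape suggests the cause.

If necessary, merge bins until m exceeds five, using one fewer degree of freedom than bins. Flatness with few counts proves little, so report steady, probably false and unresolved spots separately.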